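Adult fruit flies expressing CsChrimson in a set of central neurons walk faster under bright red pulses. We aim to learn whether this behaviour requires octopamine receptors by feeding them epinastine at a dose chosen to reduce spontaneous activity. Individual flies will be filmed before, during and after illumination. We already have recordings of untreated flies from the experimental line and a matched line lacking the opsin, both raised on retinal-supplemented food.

Feed epinastine to the opsin-free flies too, and illuminate them exactly like the experimental line. Flies can detect bright red light, and the drug could alter their reaction to it. Untreated controls and dark intervals would both miss this change, which could pass for drug-resistant walking.

1. Assign each line randomly to drug or vehicle food, matching retinal, light power and previous exposure. Choose numbers from pilot variability to detect the line × drug × phase interaction.
2. Score each fly's illuminated minus baseline distance per minute. Keep absolute units, since inactivity inflates percentage gains.
3. Compare the two opsin-free conditions first, without pooling them. The concern rests on limited mouse evidence, and this checks whether it applies here.
4. For each food, subtract the mean control score from the mean CsChrimson score and give a confidence interval. Compare these two differences to test attenuation.
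5. Declare surviving stimulation only if CsChrimson flies reliably outgain controls on epinastine. If both accelerate and their difference is uncertain, record receptor dependence as undetermined.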